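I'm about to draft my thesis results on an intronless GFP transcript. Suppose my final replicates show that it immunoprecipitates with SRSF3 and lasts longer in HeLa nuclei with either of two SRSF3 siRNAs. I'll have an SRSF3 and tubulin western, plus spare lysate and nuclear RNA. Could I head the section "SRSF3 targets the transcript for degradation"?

That heading would need support from cells whose decay machinery is intact. Silencing SRSF3 in HeLa also reduces NEXT, the nuclear exosome adaptor made of RBM7, ZCCHC8 and MTR4. Two siRNAs would agree whether your transcript was responding to that loss or to SRSF3 itself, and binding doesn't choose between them.

Use your spare lysate to blot all three subunits, with equal loading, tubulin and a few dilutions of the control. Assay proEXT1, a NEXT substrate, in the nuclear RNA by RT-qPCR, normalized to GAPDH and control siRNA. Set up an RRP40 knockdown as well, since impairing the exosome should raise proEXT1. If it does, and your SRSF3 samples show normal subunits and proEXT1, interpret them as you ordinarily would.

If not, or if you run out of time, head the section "SRSF3 depletion stabilizes an SRSF3-bound transcript." Then write: "This stabilization may reflect loss of direct targeting by SRSF3, reduced NEXT, or both."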